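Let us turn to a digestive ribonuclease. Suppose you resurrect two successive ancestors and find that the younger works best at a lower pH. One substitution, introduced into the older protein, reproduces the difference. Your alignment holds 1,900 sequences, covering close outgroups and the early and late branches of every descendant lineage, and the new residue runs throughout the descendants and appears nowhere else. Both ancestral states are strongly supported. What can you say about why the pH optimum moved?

You would hesitate if a handful of species stood in for whole lineages. Residues acquired separately and late can then be reconstructed as one early event, and mutagenesis cannot expose the mistake. But look at this alignment. Each lineage is thoroughly sampled, its earliest branches have the residue, and the outgroups lack it. That supports a single origin, just where you placed it. Your experiment supplies the effect, so draw the ordinary conclusion and report this substitution as the likely historical cause of the lower optimum.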